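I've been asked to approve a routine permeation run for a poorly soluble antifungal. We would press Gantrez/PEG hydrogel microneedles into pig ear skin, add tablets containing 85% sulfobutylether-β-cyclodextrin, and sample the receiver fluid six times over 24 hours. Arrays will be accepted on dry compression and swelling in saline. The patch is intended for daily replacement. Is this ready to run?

Neither acceptance test includes the ingredient that the gel will meet in greatest quantity. Something added merely to assist can alter a system when there is enough of it to make weak interactions count. The protective reducing agent TCEP can silence a succinate transporter, probably because it loosely resembles the substrate and outnumbers it thousands of times.

Here the excess is cyclodextrin, and what it might disturb is the polymer network. I could collect respectable permeation curves and approve a patch that leaves fragments behind every day.

What is known concerns a relative. Tablets rich in hydroxypropyl-β-cyclodextrin can cost carbonate-containing Gantrez/PEG needles their tips by 24 hours, with no warning from dry tests. Glucose tablets don't, and citric-acid-crosslinked PVA/PVP withstands that cyclodextrin. The mechanism is unproven, so for our derivative I have only a suspicion.

I'll ask for a pilot first, with both gels in skin for 24 hours under our tablet and a matched glucose version. We'll inspect arrays and unwiped sites under magnification and count missing tips. Loss under both tablets would suggest curing, swelling or handling trouble. Loss only with cyclodextrin means dropping that gel.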